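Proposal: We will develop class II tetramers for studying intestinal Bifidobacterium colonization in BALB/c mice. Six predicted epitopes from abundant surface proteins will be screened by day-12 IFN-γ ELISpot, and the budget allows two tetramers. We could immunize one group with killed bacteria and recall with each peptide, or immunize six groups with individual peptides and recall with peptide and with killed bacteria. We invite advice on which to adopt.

Review: The designs differ in whether the cells to be counted are deliberately enriched beforehand. Without enrichment, a small subpopulation may contribute so few events to a sample that it is scored as missing. Priming with an entire organism probably creates many such small populations, because so many epitopes are on offer.

In the single-group design, the cells recognising each of your six candidates would be buried in the general response to Bifidobacterium. Errors would tend towards false negatives, and the saving in mice could cost you the reagent. In C57BL/6 mice, bacterial priming can overlook an epitope that makes a working tetramer. That rests on one bacterial species, so for your organism and strain it is a suspicion, which running both designs on the same peptides would test.

If you run only one, take the second. Peptide priming expands the rare cells, and bacterial recall then asks whether the epitope is naturally processed. Inject 100 µg of peptide subcutaneously with 25 µg LPS in incomplete Freund's adjuvant, and add an adjuvant-only group. Only later staining can show that colonization primes these cells, and strong peptide recall alone shows merely immunogenicity. Spend the tetramer budget on candidates whose background-corrected counts exceed the controls both with peptide at 25 µg/mL and with a titrated dose of whole killed bacteria.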